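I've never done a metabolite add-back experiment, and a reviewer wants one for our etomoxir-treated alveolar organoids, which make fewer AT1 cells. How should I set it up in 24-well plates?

I'd use sodium acetate as the main add-back and octanoate as a second. Acetate supplies acetyl-CoA without fat oxidation, while octanoate enters mitochondria independently of CPT1, etomoxir's target.

1. Set up six conditions: vehicle and etomoxir, each with no supplement, acetate or octanoate. Four wells each fills one plate, giving two for imaging and two for RNA. The supplement-only wells show whether either raises or lowers AT1 numbers by itself.
2. Make 1 M sodium acetate and 100 mM sodium octanoate in water, adjust to about pH 7.4, filter sterilise and freeze in aliquots.
3. Pilot acetate at 1 and 5 mM and octanoate at 0.1 and 0.5 mM, then take the highest dose that leaves control organoids healthy without lowering their AT1 fraction. Acetate alone at 5 mM can block airway differentiation, which would hide a rescue. That may not hold in alveolar cells, so check yours. Match added sodium with sodium chloride.
4. Seed at your usual density from one pooled suspension, with about 500 µl medium per well. Spread conditions across edge and inner wells to balance evaporation.
5. Add supplements together with etomoxir, keeping your original dose and timing. Replace everything every two days from master mixes. For 5 mM acetate, add 5 µl stock per ml.
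6. At your original endpoint, count AT1 cells blind as a fraction of nuclei, using your original markers, and check Ager, Hopx and Sftpc (or their human equivalents) by qPCR. Record organoid size and cell death, since better survival can resemble restored differentiation.
7. Repeat with three independent preparations, treating each as one replicate. The key comparison is etomoxir with and without supplement, but a failed rescue is inconclusive if the supplement alone lowers AT1 numbers.

Rescue by both supports an acetyl-CoA shortage. Octanoate alone suggests a need for mitochondrial oxidation, poor acetate use or suppression by acetate. If neither works, check your etomoxir dose, because off-target effects become more likely above roughly 10 µM. A lower dose or CPT1A knockdown would then be your strongest response to the reviewer. You can also test whether restricting cytosolic acetyl-CoA with ACLY knockdown or BMS-303141 reproduces the defect, confirming that histone acetylation falls.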